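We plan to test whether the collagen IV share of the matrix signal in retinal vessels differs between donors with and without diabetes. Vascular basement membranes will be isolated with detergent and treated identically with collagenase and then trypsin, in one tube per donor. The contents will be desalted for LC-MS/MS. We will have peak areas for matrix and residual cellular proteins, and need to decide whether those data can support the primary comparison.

Nothing leaves the tube between the two enzymes, so released collagen IV stays in the sample. Under these conditions it remains a leading component of retinal vascular basement membranes, at roughly an eighth to a fifth of matrix signal. Dismissing it as a casualty of collagenase would sacrifice a usable endpoint.

We will confirm that each digest has no insoluble residue, inject 2 µg in triplicate, and search with trypsin specificity. The endpoint will be summed collagen IV peak area divided by total matrix peak area. Cellular proteins will be excluded because their contribution varies. Injections will be averaged, and groups compared with the donor as the unit.

Pilot replicates will establish our share, chain ratio and variability. One digest will also be searched with relaxed specificity plus hydroxyproline, and a substantial rise in share will prompt us to try that search or NC1 peptide standards.

Signal share may understate content, so we will claim no absolute amounts. If the pilot signal is strong, the simple workflow will supply the primary comparison.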